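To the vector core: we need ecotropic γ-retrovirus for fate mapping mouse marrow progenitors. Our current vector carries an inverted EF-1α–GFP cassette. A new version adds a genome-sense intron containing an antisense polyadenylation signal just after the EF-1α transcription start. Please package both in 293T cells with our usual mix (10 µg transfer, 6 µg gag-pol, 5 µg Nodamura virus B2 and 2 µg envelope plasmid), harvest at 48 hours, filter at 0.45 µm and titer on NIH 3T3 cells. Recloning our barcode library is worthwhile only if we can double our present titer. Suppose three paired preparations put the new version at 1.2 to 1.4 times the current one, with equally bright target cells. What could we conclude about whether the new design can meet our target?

An inverted EF-1α cassette makes transcripts complementary to the vector genome, and the resulting double-stranded RNA can reduce titer. Your new polyadenylation signal should cut those transcripts short in the producer cells, then be spliced out of the genome before it reaches the targets.

Equally bright target cells suggest that the cassette is restored, so dim, uncounted cells are an unlikely explanation for the small gain. NIH 3T3 cells and 0.45 µm filtration suit ecotropic virus. A much earlier or later harvest could lose yield, but I see little reason for the two versions to peak at different times. Three pairs clustered at 1.2 to 1.4 also make a hidden doubling under these conditions unlikely.

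The 5 µg of B2 matters more, because B2 binds double-stranded RNA and so already treats the problem your intron addresses. With none, the current vector should suffer more than the new one. That would improve the ratio without necessarily giving you any more virus.

As B2 increases, however, its benefit should saturate while its costs continue. It already makes up over a fifth of your DNA, competes for expression, and might bind structured vector RNA. A dose that suits the current vector could therefore be past the optimum for one making little antisense RNA. You need roughly another 1.5-fold, which is more than freeing that share of DNA would explain, but possible if B2 is itself inhibitory.

I would conclude that the design misses your target in the usual mix, while its best yield remains unmeasured. Hold the recloning for one replicated comparison of the new vector at 0, 1.5 and 5 µg B2, with filler keeping total DNA constant, against the current vector at its usual 5 µg. Reclone only if infectious units per mL, measured at nonsaturating dilutions, reach twice that reference. I am quite sure of the present shortfall. A doubling with less B2 is less likely than not, but plausible enough that rejecting the design now would be premature.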